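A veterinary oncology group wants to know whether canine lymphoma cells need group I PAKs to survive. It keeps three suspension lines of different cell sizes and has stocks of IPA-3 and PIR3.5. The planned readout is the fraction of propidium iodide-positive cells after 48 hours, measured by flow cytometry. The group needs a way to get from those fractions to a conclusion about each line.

Start with what makes a cell die. As rough bookkeeping, death with IPA-3 is B + P + X, where B is baseline death, P comes from PAK inhibition and X comes from side effects. Death with PIR3.5 is B + Y, where Y is that compound's own toxicity. The difference is P + X − Y, which equals P only if X = Y.

Nothing guarantees that equality. In human HL-60 cells, PIR3.5 can kill most of a culture at a dose where IPA-3 kills a minority. This behavior is unexplained and thinly documented, and dog cells need their own check. The steps follow from these terms.

1. Measure Y in every line. Compare vehicle with both compounds at 5, 10 and 20 μM for 48 hours, at the intended density.

2. Decide what the control can support. A Y near zero argues against shared redox toxicity, without proving that X is zero. A large Y reveals neither P nor X, so report it without subtracting it or calling IPA-3 off-target.

3. Measure exposure, because P and X depend on the drug inside the cell. Lines differ in accumulation and sparse cultures can take up more per cell, so hold density constant. IPA-3 gives its own fluorescent signal. After one hour, read unstained cells with 405 nm excitation and 450 nm emission. Removing autofluorescence leaves a measure of drug amount, and volume scales with diameter cubed, so:

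Relative concentration = (treated mean − untreated mean) / diameter³.

4. Confirm inhibition at two hours, before dying cells lose PAK. Blot the canine equivalents of phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their totals, using antibodies verified in dogs. Similar dose ranges for dephosphorylation and death give indirect support.

5. Test P independently with an unrelated inhibitor or knockdown. Judge knockdown by remaining phospho-PAK, which can persist after most protein is gone. Credit PAK only if comparable suppression reproduces the killing.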